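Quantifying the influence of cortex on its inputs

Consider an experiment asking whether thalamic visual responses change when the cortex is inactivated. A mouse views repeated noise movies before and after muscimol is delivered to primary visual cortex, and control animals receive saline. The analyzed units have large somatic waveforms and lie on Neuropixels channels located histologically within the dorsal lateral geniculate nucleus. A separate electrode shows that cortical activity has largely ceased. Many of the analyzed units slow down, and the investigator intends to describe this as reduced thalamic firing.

The intended reading is sound. Unit identity is doubtful when the probe lies in cortex, where thalamic axons mingle with local neurons. Muscimol there may leave the axons only about a fifth of their activity, so suppression cannot establish cortical origin. Identification then rests on a broad, slow second waveform peak, surviving spikes amid quiet neighbors, and their disappearance upon thalamic blockade. That pattern has not been uniform across laboratories and should be verified in each new setup.

In this experiment the electrodes sit beside cell bodies in the geniculate itself. Anatomy establishes their origin, whatever the drug does to their rates.

Proceed with an ordinary paired comparison. Retain well-isolated units with stable waveforms, and match the two periods for stimulus and arousal. Compute each unit's fractional change as (rate after − rate before) / rate before. Average within animals, then compare the muscimol and saline groups. A decline beyond that seen with saline can be reported as an effect of the cortical treatment on thalamic firing, although it does not identify the pathway responsible.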